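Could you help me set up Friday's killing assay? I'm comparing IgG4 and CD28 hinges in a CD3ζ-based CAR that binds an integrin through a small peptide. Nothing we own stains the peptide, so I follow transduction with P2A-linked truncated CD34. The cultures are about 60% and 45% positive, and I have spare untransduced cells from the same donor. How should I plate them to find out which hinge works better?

First, run a reducing western blot on both cultures and your untransduced cells, using an antibody against cytoplasmic CD3ζ. Either construct could express CD34 well while making almost no CAR, which would masquerade as an inferior hinge. Look above endogenous CD3ζ, around 16 kDa, for a band unique to transduced cells. Divide its intensity by the loading control and the CD34-positive fraction. Only if expression is comparable should you dilute to 45% and plate by CD34-positive count. If one band is barely detectable, sequence that plasmid and retest without the marker cassette.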